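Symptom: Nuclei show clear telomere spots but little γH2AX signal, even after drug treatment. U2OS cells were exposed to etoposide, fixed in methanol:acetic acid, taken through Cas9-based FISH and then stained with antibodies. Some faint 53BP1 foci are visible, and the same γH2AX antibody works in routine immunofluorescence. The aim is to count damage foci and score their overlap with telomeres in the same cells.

Start again with fresh cells, and finish both antibody incubations before any acid touches them. The fixative extracts histones, so more antibody cannot rescue these slides, and lingering 53BP1 does not show that γH2AX was retained. Completed staining, by contrast, survives the acid.

1. Fix in prechilled 100% methanol for 5 minutes at −20°C, and wash in PBS.
2. Block in 1% BSA. Apply the primary overnight at 4°C, then the fluorescent secondary for one hour at room temperature.
3. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, and wash three times in PBS.
4. Perform nickase binding, helicase unwinding and hybridization at 37°C.

Leave out formaldehyde, which is unnecessary and probably obstructs Cas9. Expect similar focus counts, but contrast may drop to about a third and measured colocalization may fall. Set thresholds on fully processed samples, and compare conditions within one protocol.

Evidence is limited and other labs report mixed results. Check counts against methanol-only staining after the acid and again after FISH, especially at low doses.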